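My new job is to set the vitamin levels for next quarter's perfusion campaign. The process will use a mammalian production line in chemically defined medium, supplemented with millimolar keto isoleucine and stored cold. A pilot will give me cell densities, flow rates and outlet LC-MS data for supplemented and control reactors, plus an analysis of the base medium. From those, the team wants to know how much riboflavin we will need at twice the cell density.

My forecast rests on uptake, and uptake rests on what actually enters the reactor. Keto isoleucine can remove much of the riboflavin from refrigerated CHO medium with no cells present, so I should check for the same in ours. Using the base analysis, I could mistake a storage loss for cellular demand and then double it.

I'll request standard-addition assays of both finished media, freshly mixed and after the planned hold. Each reactor gets its own inlet value in q = [D × (Cin − Cout) − r]/Xv, with D the perfusion rate, Cout the outlet level, Xv the viable density and r the cell-free loss rate under culture conditions. Multiplying q by the target density estimates cellular demand. Storage and vessel losses go on separate lines.

My bet for any gap is faster chemical breakdown, though I'd switch to signal suppression if standard addition erased the difference. I'd also drop the concern if the two media matched throughout use.

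I'll set the riboflavin specification only once I have both inlet measurements.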